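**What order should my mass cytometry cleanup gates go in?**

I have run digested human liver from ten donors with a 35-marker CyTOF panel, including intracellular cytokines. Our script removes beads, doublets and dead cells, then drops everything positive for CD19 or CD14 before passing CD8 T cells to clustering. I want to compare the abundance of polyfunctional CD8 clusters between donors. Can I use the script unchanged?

**Best answer:** Remove the CD14 filter. Real liver CD8 T cells can bear CD14, probably transferred from myeloid cells, and they are particularly good cytokine producers. Your script could therefore shrink the polyfunctional clusters by a different amount in each donor.

Select singlets tightly using DNA and event length, gate CD3-positive, CD8-positive cells, and only then inspect CD14. Check that positive events match other T cells in DNA and CD45 signal. Report the total and both subsets. Groups find quite different frequencies, so establish yours, ideally in freshly stained, uncultured aliquots.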